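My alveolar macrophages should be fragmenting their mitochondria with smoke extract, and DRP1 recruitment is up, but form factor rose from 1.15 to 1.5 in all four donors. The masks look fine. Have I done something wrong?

Probably not at the bench. My best bet is that the mitochondria are fragmenting. At 1.15 they start nearly circular, so form factor has little room to fall, and budding during fission or clustering of the pieces can raise it. A circle touching a small bud already scores about 1.5. Those masks can look fine because they follow the fluorescence faithfully. If the controls look tubular by eye, though, your threshold or pixel size is turning tubules into dots.

The second possibility is real elongation. Mild smoke exposure can cause stress hyperfusion, and DRP1 can be recruited without completing fission. Third, smoke extract and alveolar macrophages both autofluoresce, which can add irregular objects to the mask. Any of these could repeat across four donors.

The quickest check is to pull up the 20 or so treated objects with the highest form factors and inspect the raw slices. Buds or dumbbells suggest fission. Bunches of beads, especially near the nucleus, suggest clustering, while smooth, continuous tubules suggest elongation. All three can raise aspect ratio too. Also run unstained, smoke-treated cells through the same settings and analysis. If they produce objects, move to a far-red label, where autofluorescence is usually weaker.

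Confocal can hide constrictions, so measure size independently, ideally by transmission EM at the same time point. Record the longest diameter of 100 to 150 mitochondria per condition across donors, comparing distributions as well as donor means because sections cut at arbitrary angles. Smaller profiles support fragmentation, and longer ones elongation. Until then, report only that the mitochondria became less circular.

For clustering, take stacks with roughly 70 nm pixels and 0.2 µm steps, deconvolve, and measure branch length and objects per mitochondrial volume in 3D. Analyse the cell periphery separately, since objects are easier to resolve there. Blinded scoring as punctate, budding, tubular or clustered is a sound fallback, and Airyscan or SIM would help with ambiguous clumps.

If the tubules are real, believe the result and blot for long and short OPA1, MFN2, and DRP1 phosphorylated at Ser616 and Ser637. With the next donor, try half, the same and double your dose at 2, 6 and 24 hours, with viability, because you may have missed an earlier or higher-dose fragmentation response. Include 10 to 20 µM CCCP for an hour. If that fragments them visibly without lowering form factor, use a different readout for these cells.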